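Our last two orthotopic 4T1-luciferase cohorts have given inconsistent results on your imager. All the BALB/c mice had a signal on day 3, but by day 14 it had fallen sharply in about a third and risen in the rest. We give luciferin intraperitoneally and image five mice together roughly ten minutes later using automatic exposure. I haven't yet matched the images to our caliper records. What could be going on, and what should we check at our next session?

My best bet is uneven luciferin delivery, with immune rejection of luciferase-expressing cells a close second. Your caliper records should separate them, so match those first. A growing tumor that went dim points to delivery or necrosis, while a stalled or shrinking one suggests rejection.

1. Intraperitoneal injections sometimes enter gut or fat, giving a very weak signal. Ten minutes may also precede the peak, which shifts as tumors grow. Use fresh luciferin at 150 mg/kg, time each injection, and consider subcutaneous dosing, which misses less often.

2. BALB/c mice can respond to luciferase, and to GFP if your line carries it. Signal typically falls in the second or third week, and tumors may regress or continue growing as dim variants. Reporter-tolerant mice or parental 4T1 followed by caliper avoid this.

3. Necrosis and poor perfusion reduce light output, although this usually affects larger tumors and causes a plateau. Check a cut tumor, and rely on volume at late time points.

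4. Automatic exposure is fine if you compare radiance or total flux, but raw counts aren't comparable between images. Check the units and look for saturation in your existing files.

At the next session, shave over the tumors, keep the stage at 37°C, and position each tumor toward the camera with dividers between mice. Image both dim and bright animals every two to three minutes from 5 to 30 minutes after injection, then use the plateau as your standard window. Reinject any mouse that stays dim and image it again 10 to 15 minutes later. Recovery of the signal implicates the injection.

If a growing tumor remains dim, image a freshly cut piece in 300 µg/mL luciferin at necropsy. Bright tissue suggests poor delivery in vivo, whereas dark but viable tissue suggests reporter loss. In that case, check your cell stock's output and return to an early passage before starting another cohort.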